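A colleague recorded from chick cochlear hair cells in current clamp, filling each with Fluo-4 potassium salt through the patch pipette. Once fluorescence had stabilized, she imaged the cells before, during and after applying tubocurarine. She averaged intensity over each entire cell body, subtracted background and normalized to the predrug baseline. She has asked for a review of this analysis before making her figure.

Her analysis is appropriate. Whole-soma averages become misleading when hair cells are loaded with Fluo-4 AM, because the ester crosses membranes and appears to leave dye trapped in apical organelles. That dye stays bright when transduction stops, so such experiments call for measuring only the lower half of the cell. She delivered the membrane-impermeant salt directly into the cytosol, which removes that route into organelles. There is consequently no reason to discard the upper soma. She should keep her outlines and plot the baseline-normalized fluorescence as planned.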